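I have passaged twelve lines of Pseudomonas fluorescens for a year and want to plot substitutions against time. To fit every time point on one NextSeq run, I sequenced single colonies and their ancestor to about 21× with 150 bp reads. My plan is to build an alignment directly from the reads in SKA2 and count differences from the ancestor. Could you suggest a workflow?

Choose the count filter before fitting any slope. At 21×, many real k-mers fall short of the default minimum of 5, so over half your substitutions could vanish and evolution would look too slow.

Run `ska cov` at your chosen k, including the ancestor and the thinnest samples. Locate the dip between error counts and genomic counts, and pass it to `ska build` as `--min-count`. It will probably be 3, which should recover around nine SNPs in ten. That expectation is approximate for your design, so check whether neighbouring thresholds change the slope.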